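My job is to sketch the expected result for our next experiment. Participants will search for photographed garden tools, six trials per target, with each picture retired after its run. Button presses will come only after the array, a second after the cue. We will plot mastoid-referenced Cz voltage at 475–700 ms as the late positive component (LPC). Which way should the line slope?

Faster responses might seem likely to drag button-press potentials into the window, but nobody responds until after the array.

I am less comfortable predicting from a name assigned by latency alone. "Less activity" means "lower voltage" only for a positive wave. A negative one climbs as it weakens.

With simple shapes I would draw the line downwards. Photographs tend to evoke a frontocentral negative slow wave here, and repetition reduces it. I couldn't have deduced that, as it is an unexplained finding with modest support. Still, I should draw the line upwards, and an axis labelled LPC would make that look like increasing load just as searches get quicker.

I'll label the axis "signed mean voltage" for now. The component gets its name after we collapse over repetitions and inspect Fz, Cz, Pz and the scalp map. If those show a lasting frontocentral negativity, the caption will describe a shrinking slow wave. I'll add separate panels for the N2 (200–250 ms) and N400 (350–450 ms), both probably most negative on first presentation.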